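A cytometrist would naturally assume that whatever passes the standard dendritic cell gate is a dendritic cell. I read today that mouse colon contains macrophages which carry the dendritic markers and lack the usual macrophage one. They swell the count until two further stains, CD14 and CD26, tell them apart.

I also read about mice in which microglia, the immune cells of the brain and spinal cord, are removed through their CX3CR1 marker. The customary schedule spares blood monocytes but takes out macrophages in sensory ganglia, whose contribution to pain can then be assigned to microglia.

In both, a rule excludes the impostors that people knew about and admits one they had overlooked.

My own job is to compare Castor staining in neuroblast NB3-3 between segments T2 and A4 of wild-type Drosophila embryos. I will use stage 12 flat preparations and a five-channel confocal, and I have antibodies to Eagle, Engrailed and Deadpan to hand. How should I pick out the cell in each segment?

The easy rule would be "Eagle-positive, row three, column three". That is my gate, and the thorax is my colon, a place where it may admit something else. Analogy can't tell me what, but the anatomy is known. Thoracic hemisegments at this stage have five Eagle-positive neuroblasts, against four in the abdomen. The extra one, provisionally NB3-4, occupies the expected NB3-3 position, so I would report its Castor level as a segmental difference in NB3-3.

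The microglia problem is solved by waiting for the macrophages to return, but mine needs another stain. I will give the fifth channel to Msh. After setting aside the two Engrailed-positive cells, I should have three in T2 and two in A4. NB2-4 is Msh-positive and anterolateral, and NB3-4 is Msh-positive and medial. In both segments I will measure the Msh-negative cell, which in T2 lies immediately lateral to NB3-4.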